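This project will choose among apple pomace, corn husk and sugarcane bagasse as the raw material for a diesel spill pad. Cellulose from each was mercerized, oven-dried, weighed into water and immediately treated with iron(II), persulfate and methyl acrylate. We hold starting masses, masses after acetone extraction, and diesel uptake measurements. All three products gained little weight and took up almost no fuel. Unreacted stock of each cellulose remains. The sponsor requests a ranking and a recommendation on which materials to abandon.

We will postpone the ranking until each cellulose has been grafted after reswelling. Diesel uptake depends on heavy grafting, and even a weight gain of about a quarter may give none. Dried fiber can remain almost unreactive despite mercerization, probably because its pores have closed. The existing data could therefore lead us to discard three usable materials.

1. For each stock, we will compare replicate unsoaked portions with portions stirred slowly for 24 hours at room temperature, using 0.5 g in 100 mL of water. We will extend the soak until grafting levels off. This check comes first because the effect can be very large, while evidence across fibers is thin.

2. Each portion will stay in its water, under air, in a flask with a condenser in a fume hood. At 40 °C we will add equimolar ferrous ammonium sulfate and potassium persulfate and stir for 10–15 minutes. The dose will start at a few millimolar and be adjusted by trial.

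3. We will slowly add distilled methyl acrylate to 0.24 mol/L and maintain 55–65 °C for two hours.

4. Products will be washed with water, Soxhlet-extracted with acetone for 72 hours, and dried. A second extraction must remove no further mass.

5. We will calculate percent grafting as 100 × (extracted dry mass − starting dry mass) / starting dry mass. The ester band near 1735 cm⁻¹ must exceed that of the matching mercerized stock, since hemicellulose absorbs there too.

6. If soaked portions still graft poorly, we will check temperature, persulfate, reaction time and the water-to-fiber ratio before trying nitrogen. We will not assume that cutting the iron helps, since it can lower the yield.

7. Aiming for roughly 90% grafting, we will remeasure grams of diesel retained per gram of product, with identical contact and draining times.

The ranking will use the reswollen preparations, with grafting and replicate spread reported beside each uptake value.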